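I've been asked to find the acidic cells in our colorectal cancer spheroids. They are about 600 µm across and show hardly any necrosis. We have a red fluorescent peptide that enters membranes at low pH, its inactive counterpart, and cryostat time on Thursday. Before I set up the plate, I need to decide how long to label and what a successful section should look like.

My instinct is to expect fading toward the center, since membrane-binding peptides penetrate poorly. That overlooks retention: inserted peptide apparently stays put and accumulates. So I'll give intact spheroids 2 µM pH-low insertion peptide (pHLIP) variant 3 for 24 hours, then section through the equator. I should expect a moderate nonspecific rim, a trough around 50-100 µm deep, and a much brighter core. I'll call that core acidic only if non-inserting K-pHLIP leaves it unlabeled. The pattern rests on one cell line, so I'll locate the boundaries in my own profiles.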